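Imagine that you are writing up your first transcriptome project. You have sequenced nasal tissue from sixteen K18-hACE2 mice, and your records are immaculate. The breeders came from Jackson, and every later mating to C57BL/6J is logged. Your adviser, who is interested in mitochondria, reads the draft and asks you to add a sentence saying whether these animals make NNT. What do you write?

You write nothing until you have checked all sixteen. Yes, C57BL/6J has an Nnt deletion, but this line started with SJL/J ancestry too, and neither buying from Jackson nor backcrossing guarantees that the intact allele is gone. Search each mouse's raw reads for exact 31-base matches to retained exon 2 and to exon 9, inside the deletion. If both are clearly there, expect NNT. If exon 2 is abundant and exon 9 is absent, expect no full-length protein. If reads are scarce, run a PCR that distinguishes both alleles.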